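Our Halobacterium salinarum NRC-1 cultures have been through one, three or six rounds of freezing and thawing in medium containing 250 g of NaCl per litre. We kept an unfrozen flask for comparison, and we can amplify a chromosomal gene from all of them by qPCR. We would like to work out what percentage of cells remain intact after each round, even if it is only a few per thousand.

Start with N target copies, a fraction f of them inside intact cells. Untreated, all N amplify. Light-activated propidium monoazide (PMA) blocks copies in leaky cells, except for an escaping fraction b. Assuming doubling each cycle and unaffected live cells, the resulting delay satisfies

2^−ΔCt = f + b(1 − f).

Thus the delay measures f only when b is much smaller. In brine, b is around 0.03, swamping a few survivors per thousand.

If blocking lesions fall randomly at density d along length L, then b ≈ exp(−dL). This rough model shows why dye access and length must both increase.

To raise d, move cells into 2 M NaCl with 25 mM KCl and 15% sucrose, which guards against lysis, and disassemble the S-layer using 5 mM EDTA for 10 minutes. Dose one of two aliquots with 50 µM PMA. Give both 10 dark minutes, then 40 minutes of blue light on ice.

To raise L, amplify about 580 bp. Length alone buys roughly 6 cycles, and spheroplasting with 100 bp roughly 3. Together they exceed 10, making b less than 0.001.

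Well above that floor, f ≈ 2^−(ΔCt − unfrozen ΔCt). Thawed survivors' tolerance of EDTA is uncertain, so compare with aliquots plated beforehand.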